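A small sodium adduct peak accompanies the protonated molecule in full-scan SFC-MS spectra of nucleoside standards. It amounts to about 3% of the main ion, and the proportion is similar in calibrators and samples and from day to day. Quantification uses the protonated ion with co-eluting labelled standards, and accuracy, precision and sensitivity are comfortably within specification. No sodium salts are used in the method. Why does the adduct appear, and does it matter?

The adduct is normal, and at a steady 3% it doesn't matter for your assay. You can carry on with the method as it is.

Electrospray needs only traces of sodium, and these come from glass bottles and vials, methanol, water, additives and the standards or samples themselves. Nucleosides pick it up readily because the sugar hydroxyls and the oxygen and nitrogen atoms of the base offer several binding sites. The result is a peak 22 m/z units above the protonated molecule, even when no sodium has been added.

Adducts cause trouble when they take a large or variable share of the signal. Yours takes a small share that is the same in calibrators and samples, so calibration already accounts for it. The co-eluting labelled standards also form adducts to essentially the same extent, which corrects for modest fluctuations. Keep quantifying on the protonated ion alone, as there is nothing useful to gain from summing the two or suppressing the adduct.

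It is worth saving a typical spectrum and noting the 3% in the method, so the next analyst knows it is expected. If the proportion ever climbs substantially and sensitivity or QCs suffer, check these in order:

1. Replace the modifier and make-up solvent with fresh LC-MS grade material, particularly if the rise followed a new bottle or lot.
2. Try polypropylene vials and solvent bottles that have never been washed with detergent, a common sodium source.
3. Flush the transfer line and clean the source, especially if someone has been running salty samples.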